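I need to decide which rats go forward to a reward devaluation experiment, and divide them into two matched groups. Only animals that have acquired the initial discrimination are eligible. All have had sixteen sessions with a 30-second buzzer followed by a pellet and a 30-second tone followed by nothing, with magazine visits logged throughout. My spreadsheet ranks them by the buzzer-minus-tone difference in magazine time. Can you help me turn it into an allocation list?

Settle eligibility first, because that ranking favors rats that wait in the magazine. Others show the same knowledge through brief repeated visits or prompt arrival, and some switch as training proceeds. Cutting the bottom of your spreadsheet could discard good learners and select for one response style.

1. From the logs, obtain each trial's entry count, percentage of cue time inside, and 30 seconds minus first-entry latency. Enter zeros where there was no activity. Write down a latency rule for rats already inside and apply it throughout.
2. Give each rat its own three-column matrix containing both cues and all sessions. If discrimination appeared late, consider a later window, identical for everyone, so that early variation does not dominate.
3. Subtract each column's mean and divide by its standard deviation within that rat. Never do this separately by cue or session.
4. Run a separate principal component analysis on every matrix, withholding cue identity. Score each trial as the sum of its z-scores times the first component's loadings, choosing the sign that makes approach positive.
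5. Plot buzzer and tone means by session for this score and all three raw measures. Expect the component to carry somewhat over half the variance and resemble the rat's clearest measure. Examine the loadings, and suspect drift if both cues move together.
6. Apply one eligibility rule, such as a consistent buzzer advantage across the final sessions. Most importantly, label a rat a nonlearner only when every measure agrees.
7. Pair eligible rats with similar raw response levels and styles, then randomize within pairs. Avoid matching on the component alone, since it removes overall levels and its weights differ among rats.

Report all four measures with your exclusions. How often this approach falsely identifies learning is unknown, so confirm borderline animals in further sessions, given to all rats, before finalizing the list.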